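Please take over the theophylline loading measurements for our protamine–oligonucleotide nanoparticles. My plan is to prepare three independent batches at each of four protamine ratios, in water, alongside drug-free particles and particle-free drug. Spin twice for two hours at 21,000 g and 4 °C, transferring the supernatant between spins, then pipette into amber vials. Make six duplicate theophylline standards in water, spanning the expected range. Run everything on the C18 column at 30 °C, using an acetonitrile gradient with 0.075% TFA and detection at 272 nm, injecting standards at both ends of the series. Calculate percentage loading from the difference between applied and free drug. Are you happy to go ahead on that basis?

Because loading is calculated by difference, anything that removes theophylline from the supernatant will count as drug in particles. Four hours at 4 °C could crystallise it from a concentrated solution, since its cold solubility is only roughly a few milligrams per millilitre. Tubes, tips and vials also offer surfaces for adsorption. However, theophylline is small, polar and largely uncharged in water, so little should stick, and your particle-free drug goes through the same handling. Either loss would show as poor recovery against the standards.

The opposite error would come from extra signal in the supernatant. Oligonucleotide absorbs strongly at 272 nm, and the amount left unbound will vary with protamine ratio. That would undermine a direct absorbance reading, but the column should separate it from theophylline, and the drug-free particles will reveal any overlapping peak. Protamine absorbs very little at this wavelength. Either polymer could accumulate on the column, although the closing standards would expose a meaningful change in retention or response.

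Small particles might also escape pelleting and release their drug in the acidic acetonitrile, making loading look low. Two long spins with a transfer between them are a reasonable defence, and nothing you describe suggests a substantial population would remain. Cooling could shift binding somewhat, so the result strictly describes association under your separation conditions. You neither wash the pellet nor dilute before separating, which avoids the most likely ways of stripping weakly bound drug. Finally, water standards match the sample solvent, and any effect of TFA on the theophylline response applies equally to both.

I am happy to go ahead as planned. I am fairly confident that the remaining risks are small or would be visible in the controls you have already included.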